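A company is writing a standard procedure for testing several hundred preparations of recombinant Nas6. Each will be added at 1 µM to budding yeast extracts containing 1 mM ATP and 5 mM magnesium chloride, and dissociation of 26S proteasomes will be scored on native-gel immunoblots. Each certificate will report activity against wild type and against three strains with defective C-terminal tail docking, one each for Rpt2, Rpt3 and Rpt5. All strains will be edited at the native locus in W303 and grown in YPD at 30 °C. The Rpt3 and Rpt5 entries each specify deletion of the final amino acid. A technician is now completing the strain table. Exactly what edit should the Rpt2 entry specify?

Our three mutants will share a background, an editing method and growth conditions, so little in their history separates them. Expression from the native locus also leaves no wild-type copy to compete for assembly. It is tempting to complete the symmetry by removing one residue from Rpt2, but the certificate promises defective docking, and equal deletions need not give equal defects.

We should look at what each edit leaves behind. These tails dock through a hydrophobic residue, a tyrosine and a final residue whose carboxylate meets a lysine in an alpha-ring pocket. Rpt3 ends in Phe-Tyr-Lys, Rpt5 in Phe-Tyr-Ala and Rpt2 in Leu-Tyr-Leu. Removing one residue shifts that register, which ought to weaken binding. However, Rpt2 would still end in Leu-Tyr with a free carboxylate, keeping much of what the pocket recognises. The other tails keep their tyrosines too, but each has its own pocket, so success with them would not establish that Rpt2 has let go.

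Would we notice residual docking? Wild type would resist Nas6, the other mutants could respond properly, and a weak Rpt2 response would pass for subunit specificity. Every preparation would meet the same strain, so hundreds of consistent certificates would never expose it. Removing all three motif residues takes away that ambiguity for the same construction effort.

Could that go too far? The deletion lies in the flexible tail, outside the ATPase fold, and the other five tails remain, so we expect enough assembled 26S to score. Nucleotide state affects the response to Nas6, but ATP and magnesium are matched across extracts and give us no reason to favour the smaller edit.

We should specify deletion of Rpt2's last three residues, Leu-Tyr-Leu, by placing a stop codon directly after the preceding glycine at the native RPT2 locus in W303. We can be confident this disables the docking motif. Residual docking after a single-residue deletion is an unproven risk, but one we need not build into every certificate.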